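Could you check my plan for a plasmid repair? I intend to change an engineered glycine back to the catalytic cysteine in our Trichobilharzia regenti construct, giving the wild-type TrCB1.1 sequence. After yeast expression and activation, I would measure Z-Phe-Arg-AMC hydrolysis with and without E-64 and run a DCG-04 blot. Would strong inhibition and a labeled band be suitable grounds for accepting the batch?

Yes, they would. Those requirements become a problem when cysteine is restored to the naturally inactive paralog TrCB1.6. That mutant is active but unstable, partly resists E-64 and shows no probe labeling, so it has to be judged against its identically processed parent.

Your repair simply recreates wild-type TrCB1.1, a naturally active enzyme for which both tests are valid. Run them as planned, with your normal blank and vehicle control. Accept the batch if it cleaves the substrate, E-64 essentially eliminates cleavage and DCG-04 labels the expected band.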